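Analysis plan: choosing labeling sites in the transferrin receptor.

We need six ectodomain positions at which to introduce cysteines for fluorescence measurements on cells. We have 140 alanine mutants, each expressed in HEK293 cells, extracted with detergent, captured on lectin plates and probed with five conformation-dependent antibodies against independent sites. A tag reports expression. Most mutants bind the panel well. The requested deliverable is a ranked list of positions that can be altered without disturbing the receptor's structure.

Ranking will wait until the candidates that passed ELISA have been stained in fixed, permeabilized cells by flow cytometry. Extracted, lectin-enriched protein can retain binding that membrane-associated protein loses, making sensitive positions look safe.

With both assays in their linear ranges, we will calculate 100 × (mutant − mock)/(wild type − mock), flagging adequately expressed mutants when every conformational antibody falls below 50%. Only positions retained in both formats will be ranked. Evidence for such disagreement is narrow, so we will check its extent in each receptor region.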